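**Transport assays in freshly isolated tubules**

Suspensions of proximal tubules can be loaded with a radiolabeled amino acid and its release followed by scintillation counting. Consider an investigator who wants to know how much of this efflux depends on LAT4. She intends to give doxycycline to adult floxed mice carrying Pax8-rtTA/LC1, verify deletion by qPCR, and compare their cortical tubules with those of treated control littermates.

The customary practice is to isolate tubules once the transcript disappears, but these tubules may still hold most of their transporter. Two weeks into induction, LAT4 mRNA is almost absent while about two thirds of cortical protein persists, so the assay could understate its contribution. Schedule isolation for five weeks after dosing begins, giving ten days of doxycycline and a booster on days 28–30. First immunoblot cortical membranes from a few mice of each genotype, normalizing to β-actin. Begin the efflux measurements when the knockout signal is about one tenth of control.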